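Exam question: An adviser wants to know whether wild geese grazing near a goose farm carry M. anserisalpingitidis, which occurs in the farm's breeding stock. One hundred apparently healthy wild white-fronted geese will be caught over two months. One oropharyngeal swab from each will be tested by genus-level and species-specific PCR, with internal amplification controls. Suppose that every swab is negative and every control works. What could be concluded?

Model answer: The argument would run from absence in one part of an animal to absence in the animal. That holds only if the organism normally inhabits that part. Otherwise negatives are expected whether or not hosts are colonised, and neither a large sample nor sound controls can tell the two cases apart.

M. anserisalpingitidis is associated with the cloaca and reproductive tract, and throat swabs miss most goose carriers. The result would show only that its DNA wasn't detected in these throats. To declare the wild flock free of it, or the organism confined to farms, would be unjustified.

Healthy wild geese also carry it, and the adviser needs cloacal swabs to find them. A sterile synthetic swab should be gently rotated against the lining 1–2 cm inside the vent, then frozen in preservative that day. The same PCRs and controls can be used, with some positives confirmed by sequencing part of rpoB. Positives would not prove transmission to the farm, but cloacal results would answer whether the wild birds are carriers.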